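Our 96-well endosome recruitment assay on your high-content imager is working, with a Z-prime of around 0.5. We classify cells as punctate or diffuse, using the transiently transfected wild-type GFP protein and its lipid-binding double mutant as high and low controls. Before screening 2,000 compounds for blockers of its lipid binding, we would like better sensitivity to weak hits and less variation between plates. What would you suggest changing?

I'd replace the punctate or diffuse call with a continuous measurement, check your low control, then move to a stable cell line. A compound that removes 30% of the protein from endosomes can leave every cell classified as punctate, so you're discarding the hits you want.

Measure the fraction of each cell's background-subtracted GFP in puncta, and take the well median from at least 500 cells. Gate on a narrow band of low to moderate expression, since bright cells saturate binding sites and can distort endosomes. You can try both on your existing images. An independent endosome marker is better still, because the mask survives as GFP leaves. Choose one that doesn't depend on the same lipid, which rules out EEA1 for PI3P.

Your double mutant may also have lost a protein contact, in which case even a perfect lipid blocker could leave cells punctate. Check by acutely depleting the lipid in cells expressing wild type, for PI3P with 6 µM SAR405 for 15 minutes. If the signal falls to the mutant level, your window is sound. If it barely falls while a lipid probe clears, use depletion as the low control and recalculate Z-prime before committing. A single mutant that loses lipid binding but keeps its partners by co-IP would also serve. If that window is too small, screen on liposomes instead.

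Transient transfection is probably your largest source of plate variation. Make a lentiviral pool, sort for low expression and freeze enough for the whole screen, using an inducible promoter if the protein is poorly tolerated. If you can't spare the month, transfect one large batch and freeze it in aliquots.

Keep eight wild-type DMSO wells and eight low-control wells on every plate, spread across positions if possible, and normalise each plate to them. Match DMSO throughout at 0.5% or less, and let freshly seeded plates sit at room temperature for 30 to 60 minutes to reduce edge effects. Add a partial inhibition control too, because Z-prime between extremes says little about weak hits. If the lipid is PI3P, a half-maximal dose of a VPS34 inhibitor works well.

Pilot a couple of plates on three days, then screen in duplicate on separate days, which is about 50 plates. Start at 10 µM for one hour to limit indirect effects, and retest compounds beyond three robust standard deviations in dose response, flagging toxicity and fluorescence. Finally, counterscreen against an unrelated probe for the same lipid and confirm with purified protein on liposomes, since compounds that deplete the lipid will look just like binding blockers.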